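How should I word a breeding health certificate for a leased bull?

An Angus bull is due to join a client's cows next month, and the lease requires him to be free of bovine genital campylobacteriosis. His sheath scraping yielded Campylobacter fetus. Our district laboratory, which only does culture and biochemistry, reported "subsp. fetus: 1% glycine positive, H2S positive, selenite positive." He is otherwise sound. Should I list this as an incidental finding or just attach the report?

The only glycine concentration on that report is 1%, which cannot clear this bull. Subsp. venerealis, the cause of the disease you are certifying against, can grow at up to 1.1%. Its biovar intermedius is also positive for H2S and selenite.

Hold the certificate, keep him away from the cows, and treat the subspecies as undetermined. Because certification depends on the answer, have the isolate referred for genetic typing. ISCfe1 indicates venerealis, and genome phylogeny resolves the rare exceptions.

While you wait, the district laboratory can inoculate a McFarland 1 suspension onto duplicate plates containing 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine, then incubate microaerobically at 36–37°C for about three days. Given his other results, clear growth above 1.1% suggests fetus, whereas growth ending at 1.0 or 1.1% suggests intermedius and a notifiable infection.

This series is not validated, so they should include genetically typed fetus, classical venerealis and intermedius controls. All must grow without glycine, and only fetus should grow beyond 1.1%.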